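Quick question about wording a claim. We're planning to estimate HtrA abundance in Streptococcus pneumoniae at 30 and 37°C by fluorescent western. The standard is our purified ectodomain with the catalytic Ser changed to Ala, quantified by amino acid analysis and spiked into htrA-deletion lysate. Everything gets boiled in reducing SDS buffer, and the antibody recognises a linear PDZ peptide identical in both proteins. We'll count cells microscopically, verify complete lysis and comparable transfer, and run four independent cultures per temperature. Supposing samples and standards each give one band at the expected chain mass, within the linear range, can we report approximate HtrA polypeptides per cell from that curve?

Band fluorescence reports how much antibody has bound to the PDZ epitope on the membrane. Turning that into polypeptides per cell requires a known amount of standard, equal signal per chain from standard and native protein, full recovery from the sample, and a sound cell count.

The standard differs from native HtrA in lacking the membrane anchor and the catalytic serine. Those differences could matter in an assay that depended on folding, assembly or activity, but boiling in reducing SDS presents both proteins as unfolded chains, each carrying the same linear epitope. Amino acid analysis fixes the amount of standard without dye-binding bias, and spiking into deletion lysate gives it the same background as the samples. Any effect of the anchor on blotting is covered by your transfer comparison. Self-cleavage of the active native enzyme could spread its signal among fragments, while incomplete solubilisation could leave larger species, but a single band at the expected mass gives no sign of either at a level that would upset an approximate figure.

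As for the denominator, pneumococci grow in pairs and chains, so colony counts would underestimate cell number. Counting cells microscopically avoids that, and verified lysis connects the counted cells to the protein loaded. Working within the linear range makes interpolation valid, and four independent cultures show the biological variation at each temperature. The remaining leap would be from chains to assembled or active proteases, and your wording makes no such claim.

Yes, you can report approximate HtrA polypeptides per cell from that curve. Suitable wording would be: “Cells contained approximately N HtrA polypeptides per cell, estimated by quantitative fluorescent immunoblotting against a molar standard of purified HtrA ectodomain in deletion lysate,” with the mean and spread given for each temperature.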